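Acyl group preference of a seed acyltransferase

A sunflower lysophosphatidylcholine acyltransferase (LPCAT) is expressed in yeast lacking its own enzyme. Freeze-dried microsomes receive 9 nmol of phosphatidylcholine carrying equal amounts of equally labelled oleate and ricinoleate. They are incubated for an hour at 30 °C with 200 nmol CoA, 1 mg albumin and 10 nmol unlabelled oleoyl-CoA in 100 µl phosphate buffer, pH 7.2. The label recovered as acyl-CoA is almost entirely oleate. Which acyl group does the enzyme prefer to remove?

The acyl-CoA fraction cannot answer this alone. Yeast thioesterases hydrolyse ricinoleoyl-CoA about five times faster than oleoyl-CoA, and albumin protects only the latter appreciably. Despite the unlabelled oleoyl-CoA, nearly all transferred ricinoleate becomes free acid, so the preferred substrate can appear to be rejected.

Extract with acetic acid and chloroform/methanol, keeping both phases and the denatured albumin, which carries most of the acyl-CoA. Separate the chloroform phase by thin-layer chromatography and count each free fatty acid. Wash the aqueous phase and protein three times with chloroform, then saponify, acidify, extract, separate and count their fatty acids. For each acyl group, calculate:

Transfer = (acyl-CoA dpm + free acid dpm − control dpm) / specific radioactivity.

The control is the same sum from empty-vector microsomes. The ratio of the two transfer values gives the preference.

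Because phospholipases also release free acid, run a reaction with the CoA scavenger dithionitrobenzoic acid in excess over free thiols. Both products should fall to traces if release requires CoA. Simply omitting CoA is inadequate, since thioesterases regenerate it from the added oleoyl-CoA.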